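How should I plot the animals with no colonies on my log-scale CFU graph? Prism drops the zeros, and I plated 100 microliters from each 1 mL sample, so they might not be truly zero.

Plot them at the limit of detection as open symbols, with a dotted line marking that limit. You plated a tenth of each sample, so one colony represents 10 CFU per sample, assuming you plated it undiluted. If your lowest dilution was 1:10, the limit is 100.

1. Keep your raw zeros, and replace them with the limit in a copy of the Prism table.
2. If you report CFU per gram, divide the limit by each sample's weight, so a 50 mg sample gives 200 CFU/g. With similar weights, draw one line at the highest limit.
3. Add the line under Format Axes, using Additional ticks and grid lines, and start the axis below it.
4. Right-click the substituted points to change their symbols, and write in the legend, "Open symbols indicate no colonies detected and are plotted at the detection limit."

Plotting at half the limit is also fine, and is clearer if some animals had exactly one colony.

Show medians and use a rank test such as Mann-Whitney, with the negatives tied below all positives, because means depend on the value you substitute. If most animals are negative, compare the proportions positive using Fisher's exact test. Next time, spreading the whole milliliter over several plates will bring the limit to about 1 CFU per sample.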